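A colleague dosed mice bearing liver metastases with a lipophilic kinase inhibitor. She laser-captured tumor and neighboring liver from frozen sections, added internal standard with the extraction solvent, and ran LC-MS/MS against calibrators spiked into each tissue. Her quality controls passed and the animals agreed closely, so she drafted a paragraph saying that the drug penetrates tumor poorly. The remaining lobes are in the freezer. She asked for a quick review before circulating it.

The conclusion has to wait. Microdissection can under-measure a drug severalfold, and unequally enough between tissues to reverse their order. Her calibrators and internal standard skipped sectioning and dissection, so they cannot expose losses there, or bound drug that never dissolved. Agreement among mice shows only precision.

She should hand-dissect tumor and liver from the same animals' frozen lobes, trim the tumors clean, and assay conventional homogenates. She should also test stability in both matrices under her bench conditions.

For each tissue separately, she then calculates f, the geometric mean of each mouse's microdissected concentration divided by its homogenate concentration, with a confidence interval. The corrected tumor-to-liver ratio is the raw ratio × f(liver) / f(tumor), and it inherits the uncertainty of both factors. If the factors match, her original ratio stands. She should plot both sample types before and after scaling, mark scaled values, and acknowledge that whole nodules only approximate the captured areas.

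Until then, she can write that the drug reaches both regions and that their ranking is unresolved.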